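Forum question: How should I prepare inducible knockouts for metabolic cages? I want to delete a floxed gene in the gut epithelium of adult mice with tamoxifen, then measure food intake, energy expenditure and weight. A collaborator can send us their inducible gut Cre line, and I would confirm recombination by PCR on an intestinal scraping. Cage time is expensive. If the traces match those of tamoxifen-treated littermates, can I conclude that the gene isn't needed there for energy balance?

Best answer: First establish that the whole epithelium loses the protein. Metabolic cages measure the entire mouse, and your PCR shows only that some cells recombined.

In mouse intestine, complete Lsd1 deletion with Villin-Cre JAX 021504 gives poor weight gain and usually diarrhea, yet mice from the constitutive Robine line, which can leave patches undeleted, can look fine. The inducible Robine Villin-CreERT2 is a separate line that deletes Lsd1 completely in adults and slows weight gain, so it is a sensible candidate. These findings concern Lsd1, and your allele needs its own check.

Get the exact identity of your collaborator's line. After induction, stain small intestine and colon beside Cre-negative littermates and look along them for crypts that still express the protein. With patches present, normal traces would show tolerance of partial loss only.

Results also differ between labs. Induce small cohorts carrying that driver and a fully deleting one side by side, each with treated littermate controls, and compare weight and stool. A deficit in only one means the choice matters. Spend your cage time on the line that staining shows is fully deleted.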